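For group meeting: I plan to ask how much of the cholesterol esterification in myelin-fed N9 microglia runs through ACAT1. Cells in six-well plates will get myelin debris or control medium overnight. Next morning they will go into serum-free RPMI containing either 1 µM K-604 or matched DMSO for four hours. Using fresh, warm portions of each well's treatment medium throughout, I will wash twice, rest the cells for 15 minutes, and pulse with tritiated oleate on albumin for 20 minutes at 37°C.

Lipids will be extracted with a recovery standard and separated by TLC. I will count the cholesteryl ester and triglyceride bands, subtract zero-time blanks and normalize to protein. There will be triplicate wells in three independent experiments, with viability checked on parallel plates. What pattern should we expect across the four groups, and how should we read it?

ACAT1 activity depends strongly on how much cholesterol reaches the endoplasmic reticulum, so overnight myelin should raise oleate incorporation into cholesteryl ester. Much longer in serum-free medium might run that supply down, but over four hours, with little extracellular acceptor and ingested myelin still being processed, we expect the stimulation to persist.

We might worry about a reversible inhibitor washing out before the measurement. Here the washes, rest and pulse all use treatment medium, so K-604 is present throughout. Albumin could bind some drug, and oleoyl-CoA can compete with it, which means 1 µM may fall short of complete inhibition. Much more would put selectivity at risk, whereas this dose should largely spare ACAT2.

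Myelin also supplies unlabelled fatty acids that could dilute our tracer and understate the stimulation. The triglyceride band gives us a rough indication of that, and drug and vehicle wells within each feeding condition start with the same load. A 20-minute pulse leaves little time for tracer exhaustion or ester turnover, so counts should mainly reflect synthesis. Recovery, background and toxicity are already accounted for.

We can run this unchanged. We expect low ester labelling in control cells with DMSO, lower labelling with K-604, the highest in myelin with DMSO, and a fall toward the inhibited baseline in myelin with K-604, though we are surer of the directions than the sizes. With triglyceride labelling and viability steady within each pair, the fractional drop in myelin-fed cells is a conservative estimate of ACAT1's share, calculated separately for each experiment. Comparing the myelin-induced increment with and without drug gives its share of the induced activity. A parallel fall in triglyceride would suggest impaired oleate handling or cell health, while residual ester labelling alone would not establish a second enzyme.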